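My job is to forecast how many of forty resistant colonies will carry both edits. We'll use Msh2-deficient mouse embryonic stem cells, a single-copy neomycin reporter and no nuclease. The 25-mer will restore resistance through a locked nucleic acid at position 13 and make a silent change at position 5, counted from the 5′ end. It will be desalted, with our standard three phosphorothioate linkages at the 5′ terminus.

The usual fear is that the edits will land on different copies of the target, but this reporter has only one.

I'm less comfortable with a guard placed at the tip of something whose interior has to stay connected. Such a guard stops erosion from the end. A break further in simply releases the guarded piece, along with whatever it carries.

That is probably what happens to these oligos: an unidentified endonuclease seems to remove the first six to eight nucleotides after annealing. A cut anywhere between my two edits loses the silent one and can still yield a resistant colony. Terminal phosphorothioates don't improve retention, so I expect about four doubles in forty. Promising forty would be badly wrong.

The fix is to move the same three linkages to just 3′ of the silent change: 5–6, 6–7 and 7–8, with phosphodiesters elsewhere and ordinary DNA at position 5. They have to be adjacent, because a block spanning 8 to 11 rescues only about half, probably by leaving cleavable bonds before it. With the adjacent block I'd forecast about thirty-six in forty, and confirm that in a pilot beside the unprotected oligo, since the rate comes from one locus.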